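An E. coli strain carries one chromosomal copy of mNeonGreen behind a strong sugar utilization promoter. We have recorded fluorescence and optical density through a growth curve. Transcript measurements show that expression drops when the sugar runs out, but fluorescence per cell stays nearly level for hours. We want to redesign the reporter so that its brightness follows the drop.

Suppose protein is made at rate s, matures with rate constant m, and disappears through degradation k and growth dilution g. At steady state, the immature pool is U = s/(m + k + g), and the fluorescent pool is:

F = mU/(k + g) = sm/[(m + k + g)(k + g)].

Once synthesis and maturation finish, fluorescence halves in ln(2)/(k + g). As growth stops, fading therefore requires degradation, which an ssrA tag supplies through ClpXP.

However, k appears twice in the denominator, because degradation removes protein both before and after it lights up. Plasmids supply enough protein to bear this cost. One copy supplies far less, which probably explains why the intermediate AAV tag, an obvious choice from plasmid half-lives, can leave even a strong promoter undetectable.

Start with the slower ASV tag. On mNeonGreen, which is unusually tag-sensitive, expect a half-life near an hour with over half the brightness retained.

Experience varies among laboratories, so check your construct. Arrest translation in tagged and untagged strains, subtract nonfluorescent background, normalize to optical density, and find when their signal ratio halves.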